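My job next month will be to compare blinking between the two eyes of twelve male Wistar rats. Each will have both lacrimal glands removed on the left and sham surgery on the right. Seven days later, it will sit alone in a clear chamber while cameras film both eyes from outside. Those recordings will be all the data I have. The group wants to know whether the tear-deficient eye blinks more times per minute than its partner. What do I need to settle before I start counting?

First I need to decide whether every blink belongs in one total. There is a case, with this very surgery and at this very time, where a single total misleads. When a filament is pressed on the cornea, the dry eye blinks less than the sham eye during pressure but often blinks just after the filament lifts. Counting either as a response makes the eye look hypersensitive and hides the reduced pressure response. In that test I would score the two kinds separately.

My rats, though, will just be sitting in a chamber. Nothing presses on the cornea and nothing lifts off it, so there are no phases to divide the blinks between. The question is how often each eye blinks, and a plain count answers it.

So these are my steps.

1. I'll give every rat the same settling period, lighting and recording length.
2. I'll code the videos so that, as far as possible, I don't know which side I am scoring.
3. I'll mark the stretches in which both eyes are clearly visible, and count every blink of each eye in them, using one definition of a blink throughout.
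4. I'll divide each count by the minutes scored.
5. I'll subtract the sham rate from the dry rate within each rat, and report the mean difference with its confidence interval, alongside the rates for both sides. My sample size is the number of rats.

I expect the dry side to come out higher, because spontaneous blinking is raised a week after this operation. I'll describe that as a higher spontaneous blink rate. It wouldn't show that the eye is more sensitive to touch, but I'm not being asked that, and the rate is valid whatever drives the blinks.

I'll go ahead and count them all.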